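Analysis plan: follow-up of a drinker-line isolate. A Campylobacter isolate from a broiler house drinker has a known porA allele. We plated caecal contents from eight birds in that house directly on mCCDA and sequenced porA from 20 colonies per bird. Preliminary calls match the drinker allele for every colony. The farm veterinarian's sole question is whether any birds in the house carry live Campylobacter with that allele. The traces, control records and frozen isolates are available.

Most people would first align the colony sequences with the drinker sequence and count the birds with a match. That is the right analysis here.

Uniform picks become misleading when they are used to name the dominant type or to exclude others. Picking can overlook abundant types growing on the same plate, so those claims require deep amplicon sequencing of the caecal contents and of all the plate growth. The veterinarian, however, has asked only about the presence of one type, and it has been recovered. Uneven recovery can hide a type, but it cannot produce a colony of a type that was absent. We will therefore use the existing isolates as follows.

1. We will verify sample labels and confirm that uninoculated plates and PCR blanks were negative. We will also check that the drinker isolate was handled apart from the bird samples, because contamination could create a false match.
2. We will inspect the traces, trim poor ends and repeat any sequence with ambiguous bases in the typing region.
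3. We will align each sequence with the drinker allele and require identity across the whole region.
4. We will score a bird as positive if at least one isolate meets that standard. Further matches from the same bird will not change its score.
5. We will report the number of positive birds among the eight and retain one matching isolate from each.

If the preliminary calls hold, the report will state that live Campylobacter with the drinker's porA allele was recovered from all eight birds. It will make no statement about that type's share of the gut population. A shared allele also does not establish strain identity or the direction of spread. No further plating or deep sequencing is needed to answer the question asked.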